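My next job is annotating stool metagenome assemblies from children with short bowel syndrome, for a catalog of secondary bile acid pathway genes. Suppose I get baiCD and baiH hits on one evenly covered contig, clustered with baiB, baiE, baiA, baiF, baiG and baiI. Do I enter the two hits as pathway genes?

Read searches in these children detect baiA, baiB, baiCD, baiF and baiH even in stools with almost no secondary bile acids. If I had only scattered reads for those five, I couldn't infer production, and I'd try baiE against measured bile acids.

Here, though, my hits would sit physically together with baiE and the other required genes. That cluster is what qualifies an assembled hit as a pathway gene, and gene identity is all my catalog claims. I'll annotate both as usual and move on to the next contig.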